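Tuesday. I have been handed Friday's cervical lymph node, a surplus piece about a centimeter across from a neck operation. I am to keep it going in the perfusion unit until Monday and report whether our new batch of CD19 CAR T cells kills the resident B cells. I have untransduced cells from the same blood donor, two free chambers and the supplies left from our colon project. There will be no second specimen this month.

I shouldn't borrow the colon project's collagen sponges, because lymphocytes would wash away and viability would suffer. Instead, I'll set four 3 mm cubes per chamber in 300 µL of 0.5% agarose at 40 °C, then perfuse.

On Saturday I'll add labeled T cells to the medium, one per B cell. I'm tempted to open the gel, given its tiny pores, but CAR T cells reach the tissue anyway. On Monday I should expect few in sections, and I'll judge killing by live B cells against the untransduced chamber.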